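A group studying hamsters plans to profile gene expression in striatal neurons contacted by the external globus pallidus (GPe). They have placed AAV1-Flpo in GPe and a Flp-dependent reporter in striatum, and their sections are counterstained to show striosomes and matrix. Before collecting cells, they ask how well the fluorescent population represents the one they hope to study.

Fluorescence alone cannot answer, because AAV1 reaches both neurons receiving GPe input and neurons projecting there. Projection strength also misleads: in rats, 7 × 10^12 vg/mL apparently labels chiefly recipients despite the enormous return pathway.

Instead, derive the mixture. Counting equal adjacent areas within the reporter's spread, let v be matrix/(matrix + striosome) for each animal. Let t be that fraction after FluoroGold injection into GPe in comparison animals. Label GPe boutons separately and confirm that they favor matrix more than the traced cells do, since identical patterns reveal nothing.

If a share r of counted cells is retrograde, that route contributes a striosomal share of r(1 − t). This cannot exceed the total striosomal share, 1 − v. Therefore:

r ≤ (1 − v)/(1 − t).

When t is about half, the ceiling is twice the striosomal share.

This assumes that retrograde AAV1 samples cells like FluoroGold and that the reporter works equally in both compartments. Check that a constitutive reporter with the same capsid labels striosomes. Findings differ among labs, so measure these patterns in hamsters before collecting putative recipients.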